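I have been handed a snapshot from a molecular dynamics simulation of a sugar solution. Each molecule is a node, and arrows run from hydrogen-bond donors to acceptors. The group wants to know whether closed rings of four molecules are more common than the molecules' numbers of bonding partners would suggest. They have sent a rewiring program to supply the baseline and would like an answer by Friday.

Networks produced by successive edge swaps inherit much of their predecessors' structure, so thousands may hold little independent information and overstate significance. I will start four chains from separate seeds and compare their ring histograms, means, spreads and verdicts. If they conflict, I will swap more before and between samples, and leave the question open if the conflict lasts. I cannot tell beforehand whether hydrogen-bond networks are affected.

I also need raw ring counts. The program may test rings as a proportion of connected four-molecule subgraphs, which could reverse the answer.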